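How do we know that something has arrived where we say it has? Cell biologists open cells gently, spin them, and call the protein in the supernatant free in the cytosol. But tiny vesicles stay suspended at moderate speed, and their sealed cargo gets counted too.

Microbiologists measure bacterial uptake by macrophages by killing the outsiders with an antibiotic and counting survivors. If treatment is too mild, bacteria that never entered join the total. Both assays credit a compartment with its neighbour's contents.

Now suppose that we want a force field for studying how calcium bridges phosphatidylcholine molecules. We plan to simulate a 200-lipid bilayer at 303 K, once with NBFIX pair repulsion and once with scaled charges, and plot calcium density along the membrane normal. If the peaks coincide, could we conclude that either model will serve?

Again we would be inferring a state from a pool that holds two, which inflates the one we care about. The peak is our supernatant. Hydrated ions among the headgroups are our vesicle cargo, or our uneaten bacteria: present, but gripping no lipid. We could accept a model with few ions in a position to bridge anything.

So no. On this lipid, NBFIX suppresses direct contact and binds far less calcium, even when profiles look alike. Happily, we need no harder spin or stronger drug. Count the ions within 0.325 nm of any phosphate or carbonyl oxygen, each ion once. Divide by the lipids in both leaflets, and compare the models against bulk calcium concentration.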